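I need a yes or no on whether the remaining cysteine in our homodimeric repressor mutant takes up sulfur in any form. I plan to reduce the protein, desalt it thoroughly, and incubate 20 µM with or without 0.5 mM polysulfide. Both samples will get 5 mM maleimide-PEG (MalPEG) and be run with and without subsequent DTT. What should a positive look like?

Most people would worry about leftover reductant consuming the maleimide, but your desalting deals with that. A subtler issue is that handling can turn a fragile product into something else before you see it. RNA propargylated at adenosine N3, for example, loses 10 Da during gel purification, probably after its ring opens.

Likewise, a polysulfide-crosslinked dimer can turn into PEGylated monomer, probably because labeling opens its sulfur bridge. This may well happen in your tube. To mislead you, however, it would have to move protein between categories that you need to distinguish. A sulfur bridge and a free persulfide both contain added sulfur, so either means yes.

Proceed as planned, using non-reducing SDS-PAGE without boiling. A positive is a shifted monomer that drops back with DTT. The sample without polysulfide should stay shifted, because DTT does not remove PEG attached directly to an ordinary cysteine. Report that contrast as evidence of sulfur incorporation at this residue.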